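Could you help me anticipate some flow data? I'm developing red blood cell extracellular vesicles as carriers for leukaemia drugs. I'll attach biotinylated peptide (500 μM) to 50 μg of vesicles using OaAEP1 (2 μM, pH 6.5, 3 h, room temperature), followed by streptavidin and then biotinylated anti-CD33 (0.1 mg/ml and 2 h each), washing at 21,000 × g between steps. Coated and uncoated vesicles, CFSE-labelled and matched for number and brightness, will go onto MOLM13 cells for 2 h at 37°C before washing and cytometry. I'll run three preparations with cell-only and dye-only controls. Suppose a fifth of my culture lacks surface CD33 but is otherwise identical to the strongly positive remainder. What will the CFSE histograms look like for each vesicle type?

Uncoated vesicles should give one peak, shifted above your controls. Coated vesicles should give a brighter peak containing about 80% of the cells, with the other 20% near the uncoated position.

MOLM13 cells take up red cell vesicles without targeting, so both subsets acquire similar CFSE from uncoated vesicles. The antibody adds binding and uptake on CD33-positive cells, and cytometry records each cell separately. Fc receptors could raise the coated signal somewhat, but both subsets share them, so the positive cells should remain brighter. A several-fold targeting gain will resolve two peaks, whereas a smaller gain will leave the negative fifth as a dim shoulder.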